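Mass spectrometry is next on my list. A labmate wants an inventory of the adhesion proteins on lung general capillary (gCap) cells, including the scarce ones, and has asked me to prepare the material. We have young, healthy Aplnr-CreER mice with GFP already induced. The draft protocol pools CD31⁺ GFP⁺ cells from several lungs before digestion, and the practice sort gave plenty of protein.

Run as drafted, this could credit gCap cells with proteins from veins or arteries. Those vessels hold a few percent of labeled cells in tissue, and our sort's purity is unknown. Finding GPIHBP1 wouldn't reassure me, as labeled venules express it too. Because scarce proteins matter here, I'll pilot an added CD157⁻ Kit-high gate. It needs validating, so I'll adopt it only if Slc6a2, Amigo2 and Gja5 RNA fall relative to the original gate. Otherwise, I'll call the inventory gCap-enriched and leave the source of faint hits open.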